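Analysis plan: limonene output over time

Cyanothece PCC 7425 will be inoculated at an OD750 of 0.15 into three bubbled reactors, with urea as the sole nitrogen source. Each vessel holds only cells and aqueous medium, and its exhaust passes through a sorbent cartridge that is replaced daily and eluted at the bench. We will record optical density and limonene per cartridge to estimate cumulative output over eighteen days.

Trapping will begin at inoculation. Postponing it by about 72 hours is useful when the trap is a dodecane layer resting on a dilute urea culture, where the solvent can suppress growth and later production. Here limonene is captured from the exhaust, and no solvent touches the cells. Waiting would only discard early product. For each reactor, we will sum the limonene recovered from all cartridges, divide by culture volume, and report the mean and standard deviation across the three reactors.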